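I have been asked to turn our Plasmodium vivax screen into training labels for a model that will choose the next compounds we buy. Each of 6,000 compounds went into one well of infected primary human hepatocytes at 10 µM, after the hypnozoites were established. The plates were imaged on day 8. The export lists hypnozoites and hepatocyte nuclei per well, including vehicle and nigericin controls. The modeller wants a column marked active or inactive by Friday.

Two labels will not be enough. A damaged hypnozoite stays in the count until it is cleared, and clearance appears to need a healthy hepatocyte. A compound that works at 1 µM but harms the host at 5 µM could look inert here. Calling it inactive would teach the model to avoid chemistry we want.

I will calculate inhibition as 100 × (vehicle − test)/(vehicle − nigericin), then check nuclei against vehicle. Nontoxic wells above about 75% inhibition become provisional actives, and other nontoxic wells become "inactive at day 8". Every well missing roughly 20% or more of its nuclei becomes "unresolved" and stays out of training, however many parasites remain.

Those compounds need retesting at 1 and 0.1 µM, followed by duplicate dilution series for any that respond. Only reproducible inhibition without nuclei loss earns an active label, since toxicity can also lower counts nonspecifically.

Most will probably prove nonselective. The recovery rate is unknown, so I will record ours and send the modeller revised labels after the retest.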